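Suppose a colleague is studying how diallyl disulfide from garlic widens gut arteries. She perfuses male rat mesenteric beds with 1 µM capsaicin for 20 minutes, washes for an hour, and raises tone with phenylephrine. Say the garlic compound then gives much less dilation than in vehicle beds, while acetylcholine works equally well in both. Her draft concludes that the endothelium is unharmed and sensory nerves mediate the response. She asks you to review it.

The acetylcholine control comes an hour after capsaicin, when it is misleading. By then, calcitonin gene-related peptide (CGRP) released from sensory nerves has nearly abolished acetylcholine-evoked nitric oxide (NO), and a prostanoid has taken over the relaxation. A garlic compound that needs endothelial NO could therefore look neural.

She should measure the NO component in capsaicin and time-matched vehicle beds at that same hour. Have her perfuse 10 µM indomethacin for 15 minutes and keep it present, contract with 70 mM KCl in place of equimolar sodium, and give 100 nM acetylcholine for one minute. Relaxation is expressed as a percentage of the KCl pressure rise. KCl removes hyperpolarization-dependent relaxation, but only the indomethacin removes the masking.

Preserved relaxation would support her reading. If it falls, a normal response to the NO donor SNAP (300 nM, two minutes) places the deficit in the endothelium. She should then write "capsaicin-sensitive" and reserve "neural" until an experiment without capsaicin, such as phenol denervation against saline shams, confirms it.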